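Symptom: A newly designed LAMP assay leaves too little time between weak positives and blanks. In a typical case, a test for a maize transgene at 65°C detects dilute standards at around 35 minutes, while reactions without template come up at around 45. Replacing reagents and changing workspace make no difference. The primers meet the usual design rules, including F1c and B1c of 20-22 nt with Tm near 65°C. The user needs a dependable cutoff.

Likely cause: The inner primers may be generating products themselves. Redesigning under the same rules keeps them just as long, whereas shorter ones may interact less. Their stems tolerate surprisingly low calculated Tm values, probably because folding is intramolecular.

Remedy: Screen shorter stems before setting a cutoff.

1. Make four FIP/BIP pairs by deleting 5′ bases from both F1c and B1c. Shortening only one may leave more background. Change nothing else.
2. Target stem Tm values near 57, 52, 47 and 40°C, usually about 17, 15-16, 14 and 12 nt. Expect slower reactions if you go down to 10 nt.
3. Check the whole oligos strictly for dimers.
4. Incubate replicate standards and blanks for 90 minutes with every pair, because one length does not predict the next.
5. Rank by worst blank first and speed second. Move to a different site if all remain dirty.

Verification: The lengths are starting points with narrow supporting evidence. Test your choice on about 20 negatives and on target serially diluted in maize extract.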